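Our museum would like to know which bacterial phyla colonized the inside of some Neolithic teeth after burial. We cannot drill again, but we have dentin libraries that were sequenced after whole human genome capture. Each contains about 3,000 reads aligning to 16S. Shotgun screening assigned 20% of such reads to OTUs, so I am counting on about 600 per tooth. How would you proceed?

Expect only 90–180 per tooth, calculated as 3,000 × 0.20 × a retention factor of 0.15–0.3. Capture can depress OTU assignment even while the 16S share holds and human fragments get longer. Calculus loses about half despite staying under 1% human, though its phylum profile stays similar. Dentin fares worse and may be impossible to profile.

These factors are tentative, so compare your screening and captured assignment rates using identical settings. If too few reads survive, sequence any remaining uncaptured library instead.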